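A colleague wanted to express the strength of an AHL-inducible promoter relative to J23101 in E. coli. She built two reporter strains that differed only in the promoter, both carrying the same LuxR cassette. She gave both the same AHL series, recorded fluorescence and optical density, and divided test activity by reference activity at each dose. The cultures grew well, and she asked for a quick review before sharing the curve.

The constructs are well matched, but the denominator needs changing. LuxR and AHL together can repress J23101 even while cells grow normally. Losing a fraction r of the reference signal inflates Relative Promoter Units (RPU) by 1/(1 − r). The error can be four- to fivefold near 20 μM AHL and is smaller between 10 nM and 1 μM, so it alters the curve's shape as well as its height.

She can reuse her readings. After subtracting background from fluorescence F and optical density OD, she should average S = (dF/dt)/OD over exponential growth. She should then divide every test value by S from the reference given solvent alone, and state that this reference had LuxR but no AHL.

Her AHL-treated reference wells serve only as a diagnostic, giving r = 1 − S(with AHL)/S(without AHL). Evidence for this repression is limited, so she should confirm it locally. It is specific if the drop disappears without LuxR and a PlacIQ reporter holds steady with both components.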